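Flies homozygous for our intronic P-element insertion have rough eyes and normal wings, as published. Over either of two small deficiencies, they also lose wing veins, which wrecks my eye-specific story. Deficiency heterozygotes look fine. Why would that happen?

Most likely your insertion is a hypomorph, and the wing needs less of the gene than the eye does. Intronic P elements often reduce normal transcript without abolishing it. Two copies supply enough to make veins, but one copy over a deficiency falls below that threshold. Deficiency heterozygotes look fine because their wild-type copy supplies plenty.

There are two other possibilities. Both deficiencies may remove a neighboring vein gene whose halved dose matters only when your gene is compromised. Or, if they came from the same parental stock, they may share a background enhancer. Check their breakpoints and origins in FlyBase. A second hypomorphic mutation on your P chromosome is less likely, since it would have to lie within the overlap.

The quickest test is to cross the insertion to an independent null allele of your gene. Vein loss there supports the dosage explanation, whereas normal veins point toward a neighbor or the background. If no null exists, try two independent RNAi lines with nubbin-GAL4, or make a CRISPR allele. Raise P/P, P/Df, P/null and heterozygous controls together at 25°C in uncrowded vials, and score about 50 flies per sex, since veins are sensitive to culture conditions. Look at the eyes too, as a simple hypomorph should be rougher over the deficiency.

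To confirm it, show that a precise excision gives normal eyes and veins over the deficiency, or rescue both with a genomic transgene. Keep any imprecise excisions, which may give you a null. RT-qPCR across the interrupted exon junction in eye and wing discs will show whether the insertion affects the eye more strongly.

Your eye results still stand, although the claim probably becomes that the eye is more sensitive to loss of this gene. The veins may even help with mechanism, because rough eyes plus missing veins suggests reduced EGFR signaling. Testing whether one mutant copy of Egfr or rolled enhances P/P would be a cheap follow-up.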